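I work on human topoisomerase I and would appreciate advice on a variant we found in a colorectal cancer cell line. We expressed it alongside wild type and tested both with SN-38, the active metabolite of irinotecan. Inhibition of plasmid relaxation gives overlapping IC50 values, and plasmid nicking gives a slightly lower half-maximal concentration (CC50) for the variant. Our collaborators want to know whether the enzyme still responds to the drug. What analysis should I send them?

The usual report compares IC50 and CC50, but neither reveals how much DNA the drug breaks. A resistant enzyme can show normal inhibition and an early midpoint on a nearly flat cleavage curve. Send the curve heights too.

1. Titrate to saturation at equal enzyme and plasmid concentrations, after verifying similar relaxation activity without drug.
2. Resolve nicked from closed circles on an ethidium bromide gel and measure nicked DNA as a percentage of input. Keep that absolute scale.
3. Fit nicking = baseline + A × c^h / (CC50^h + c^h), where c is SN-38 concentration and h is the Hill slope. Use each enzyme's drug-free baseline, so that A represents only drug-induced nicking.
4. Report the variant-to-wild-type ratio of A with replicate error.

Preserved height and potency justify "sensitive". A collapsed plateau supports biochemical resistance despite the lower CC50, while a modest reduction is a partial response. No validated boundary separates them. The evidence is bacterial and does not show how often human variants behave this way, so check in isogenic cells.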